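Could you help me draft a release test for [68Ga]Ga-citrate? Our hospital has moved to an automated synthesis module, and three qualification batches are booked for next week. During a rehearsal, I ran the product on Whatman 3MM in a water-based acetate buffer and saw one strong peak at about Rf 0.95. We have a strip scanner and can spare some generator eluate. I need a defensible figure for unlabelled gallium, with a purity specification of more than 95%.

Change your strips to iTLC-SG before qualification. With your present combination, unlabelled gallium can separate into a slow peak near Rf 0.2 and a fast one at 0.95, exactly where your product runs. Whatever migrates is credited to the product, so a failing batch could pass. This behaviour has not been seen consistently across sites, which makes step 2 essential.

1. Make the mobile phase from 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
2. Put eluate on one iTLC-SG strip and product on another. Look for peaks at roughly 0.1 and 0.9, respectively. The eluate must show a single peak, with no activity in the product region. Otherwise, switch to methanol/acetic acid (9:1) on iTLC-SG and repeat both controls.
3. Apply a few microlitres of each batch and let the solvent travel about 8–10 cm. Handle the controls in exactly the same way.
4. Fix the integration boundary on the flat baseline between the control peaks, near Rf 0.5.
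5. Correct the counts for background and decay, then calculate purity (%) = 100 × product counts / total strip counts. Compare this with your specification. The origin region represents free gallium plus any colloid.
6. Run a companion iTLC-SG strip in acid-citrate-dextrose solution A, and calculate colloid (%) = 100 × origin counts / total strip counts. This solvent carries free gallium forward with the product, so it cannot replace the acetate test. Report colloid separately without subtracting it again, since step 5 should already account for it.

If your qualification includes adding eluate to product to challenge the 95% limit, interpret a shortfall carefully. Spare citrate in the formulation can complex the spike, lowering its recovery even when the strips work properly.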